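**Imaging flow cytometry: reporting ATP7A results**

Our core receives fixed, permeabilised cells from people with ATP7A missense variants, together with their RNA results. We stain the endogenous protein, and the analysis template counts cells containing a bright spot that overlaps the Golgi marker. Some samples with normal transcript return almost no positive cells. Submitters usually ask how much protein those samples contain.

1. Report these samples as unresolved. Spot counting needs concentrated ATP7A, and a normal amount spread through the cell can score like a knockout.
2. Request unfixed cells and run a Western blot beside healthy and ATP7A-deleted controls, because total lysate reveals abundance regardless of location.
3. Read a normal band as failed Golgi localisation. This is the first suspect when RNA is normal, although the evidence is limited enough that every sample needs its blot.
4. Consider degradation only if the band is reduced and splicing is correct, since exon skipping can also deplete protein.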